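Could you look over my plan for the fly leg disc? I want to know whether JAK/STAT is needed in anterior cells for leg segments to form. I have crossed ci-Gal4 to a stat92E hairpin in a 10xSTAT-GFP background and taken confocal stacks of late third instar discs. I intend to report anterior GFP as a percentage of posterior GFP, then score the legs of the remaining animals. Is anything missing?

You need driver-only larvae, because your posterior cells may be affected too. In the wing disc, JAK/STAT restricts expression of its own ligand, Unpaired (Upd). Anterior stat92E or dome RNAi therefore releases extra ligand, which lifts posterior signalling above normal and can change cell fate. Your percentage would then exaggerate the knockdown. Whether legs behave this way needs checking.

First, image the driver-only discs with identical settings, and divide each compartment's GFP by that of the same region in those controls. Next, run upd in situs across the third instar. Stronger anterior transcript together with a brighter posterior would point to the same feedback.

Most importantly, add a cross with dominant-negative Dome. This receptor lacks its intracellular domain and traps Upd, so in the wing it inhibits without a comparable effect on neighbours. Its block may be milder, so measure that too.

Finally, score posterior leg structures separately. If dome RNAi alters them, coexpress the trap, using a hairpin against the intracellular region it lacks. Defects caused by escaping ligand should disappear.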